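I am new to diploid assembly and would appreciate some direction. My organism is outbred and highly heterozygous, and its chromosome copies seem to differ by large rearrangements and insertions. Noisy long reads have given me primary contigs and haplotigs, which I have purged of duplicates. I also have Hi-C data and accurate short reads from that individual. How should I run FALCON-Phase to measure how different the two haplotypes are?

The most important job is to keep your haplotigs intact. FALCON-Phase normally retains only the stretch that aligns to a primary, so ends unique to one haplotype can be thrown away during mincing. In a large genome this can remove tens of megabases and understate the divergence you want to measure.

First record assembly length and Merqury completeness. Run placement and mincing, and subtract the minced length and unplaced haplotigs from the input total. Losses vary and the evidence is thin, so let this shortfall decide. Unless it is small, change the placement script to give every placed haplotig a start of zero and an end equal to its length, leaving the alignment to determine its location. Mince again, recheck the totals, map the Hi-C reads and phase.

Next, run Merqury on the two phases combined. Missing k-mers at half the homozygous depth should scarcely increase.

Measure differences between the unzip-style haplotigs and phased primaries. Reserve pseudohaplotypes for scaffolding and annotation, since they fill haplotig gaps with identical primary sequence. Check apparent gene losses against depth and breakpoint-spanning reads.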